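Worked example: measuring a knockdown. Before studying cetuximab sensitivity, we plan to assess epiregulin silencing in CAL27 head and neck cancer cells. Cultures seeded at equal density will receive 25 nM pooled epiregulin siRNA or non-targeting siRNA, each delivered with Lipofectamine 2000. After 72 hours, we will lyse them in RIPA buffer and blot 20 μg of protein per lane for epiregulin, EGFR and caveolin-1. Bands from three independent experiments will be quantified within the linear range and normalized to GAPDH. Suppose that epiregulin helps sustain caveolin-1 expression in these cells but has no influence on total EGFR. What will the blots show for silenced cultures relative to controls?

The siRNA degrades epiregulin mRNA, and existing protein is then lost through shedding and turnover. Seventy-two hours is normally enough for this to occur and for a dependent protein to begin falling. Since epiregulin only helps sustain caveolin-1, and silencing is incomplete, some caveolin-1 should remain.

Lipofectamine can itself stress cells and shift the levels of membrane proteins, so could it distort the baseline? Both cultures receive the same reagent and siRNA concentration for the same time, so any such shift is shared. It would have to nearly eliminate expression or override the regulation to hide the difference, which is unlikely with a routine 25 nM transfection. The non-targeting culture is therefore the appropriate reference.

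After normalization to GAPDH, silenced cultures will show **a markedly weaker epiregulin band, a reduced caveolin-1 band and an unchanged total EGFR band**. With controls set to 1, epiregulin and caveolin-1 will fall below 1, while EGFR will stay near 1.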